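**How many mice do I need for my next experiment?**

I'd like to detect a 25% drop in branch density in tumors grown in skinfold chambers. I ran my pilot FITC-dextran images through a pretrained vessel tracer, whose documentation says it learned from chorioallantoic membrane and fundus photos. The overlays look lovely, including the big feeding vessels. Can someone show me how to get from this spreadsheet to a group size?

**Best answer**

Most people would put the pilot mean and standard deviation straight into a power calculator, but both could be wrong. Your tracer may turn one feeding vessel into a mesh and mark single forks repeatedly. Counts can run roughly tenfold high despite good overlays and accurate lengths. That figure rests on little evidence, so measure your own error.

Decide whether capillaries count. With overlays hidden, mark junctions yourself around the widest vessels and in one fine-vessel patch. Then reveal the tracing and zoom in on the feeders first. Anything beyond one centerline and one marker per real fork is an error. Tally internal junctions, duplicates, artifacts and misses separately, and calculate automated/manual for each region.

If false junctions are common, recount the pilot manually, allowing about twelve minutes per image. Using one trustworthy value per mouse, you need approximately n = 16 × (SD/difference)² per group for 80% power at a two-sided 5% level. Your difference is 0.25 times the control mean. Count the main experiment the same way.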